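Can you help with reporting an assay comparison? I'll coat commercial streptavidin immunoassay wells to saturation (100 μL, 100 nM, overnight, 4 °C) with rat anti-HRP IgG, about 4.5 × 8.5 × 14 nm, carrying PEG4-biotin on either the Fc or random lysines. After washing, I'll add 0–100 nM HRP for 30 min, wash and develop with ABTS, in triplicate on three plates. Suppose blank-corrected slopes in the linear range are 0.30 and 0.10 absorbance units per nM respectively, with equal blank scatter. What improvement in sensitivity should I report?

Analytical sensitivity is the slope of the calibration line, so the relevant ratio is 0.30 divided by 0.10, or 3.0. The detection limit is conventionally three times the blank standard deviation divided by the slope. With equal blank scatter, it changes by the same factor in the opposite direction.

One possible concern is that a saturated coating crowds the antibodies enough to obstruct their binding sites. The stated dimensions give a footprint of roughly 38 nm² upright and 120 nm² lying flat. Over about 1 cm² of wetted surface, a close-packed layer would therefore hold roughly 1.4 to 4 pmol. The 10 pmol offered is an excess, but attachment is limited by accessible streptavidin, and ordinary plates probably retain around a picomole of IgG or less. Neighbours may sometimes touch, yet the flexible arms and PEG spacers should leave reasonable access for a 44 kDa antigen such as HRP.

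For crowding to explain the result, it would have to remove about two thirds of the lysine layer's response while sparing the Fc layer, which is unlikely at these densities. Moreover, any obstruction that follows from the attachment chemistry is part of the assay performance being compared. It could affect the explanation, or the ratio at a different coating density, but it would not invalidate the measured slopes.

The result to report is a threefold improvement in sensitivity. Suitable wording is: "Under saturating coating conditions, Fc biotinylation gave threefold higher calibration sensitivity than random lysine biotinylation (0.30 versus 0.10 absorbance units per nM HRP) and, with equal blank scatter, a threefold lower calculated detection limit." The fitted linear range, ABTS development time and uncertainty of the ratio across plates should accompany it. The claim concerns the assay and does not imply threefold higher antibody affinity.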